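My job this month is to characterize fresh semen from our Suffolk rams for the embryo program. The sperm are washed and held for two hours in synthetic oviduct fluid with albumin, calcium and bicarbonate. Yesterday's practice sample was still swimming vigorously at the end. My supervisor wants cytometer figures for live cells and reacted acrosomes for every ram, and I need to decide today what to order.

The first thing to settle is which sperm the machine will actually count. This is a capacitating medium, so the swimmers are likely to stick together by their heads. If I stain them live and filter or gate away the clusters, I keep a disproportionate share of dead cells, many with lost acrosomes. With stallion sperm, that costs roughly 20–30 points of apparent viability. I cannot just break up living clusters, since that would injure the membranes I want to assess.

So I am ordering fixable red amine-reactive dye, paraformaldehyde, Triton X-100, Accumax and FITC-PSA. My wash will be PBS without calcium or magnesium, plus 2 mg/mL BSA. Bench incubations will be dark and at room temperature.

I will first score total motility on a spare aliquot. Then I will dilute sperm about twentyfold to a million in 1 mL of Dulbecco's PBS with calcium and magnesium, add 1 µL of dye, and wait 30 minutes. Adding 145 µL of 16% paraformaldehyde fixes them. They can stay refrigerated for six hours, or up to 48 if I first swap the fixative for wash.

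For dispersal, I will pellet them, rinse with 1 mL of wash, pellet again, and give them 10 minutes in 200 µL of 1% Triton, which is intentionally strong. I will add 800 µL of wash, centrifuge, and take the pellet up in 133 µL of Accumax. They then get 10 µL of FITC-PSA (about 37.5 µg/mL final, to be titrated) for 10 minutes and 200 µL more Accumax before acquisition.

I will tabulate intact (red-dim), total reacted (PSA-dim) and live reacted (dim for both) alongside motility.

I cannot assume an equine procedure transfers to rams. My test is percent intact minus percent motile in the liveliest samples. Anything more than a few points negative sends me to the microscope to look for surviving clusters.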